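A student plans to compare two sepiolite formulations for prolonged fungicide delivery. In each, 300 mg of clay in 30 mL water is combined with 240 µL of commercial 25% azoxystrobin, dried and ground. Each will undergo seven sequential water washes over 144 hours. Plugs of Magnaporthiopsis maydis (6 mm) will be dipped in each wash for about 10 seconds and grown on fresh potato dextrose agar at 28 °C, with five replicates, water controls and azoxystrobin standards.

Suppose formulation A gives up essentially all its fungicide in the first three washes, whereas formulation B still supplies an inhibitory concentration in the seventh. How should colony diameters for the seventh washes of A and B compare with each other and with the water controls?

Colonies from A's seventh wash should be about as wide as the water controls, while those from B's seventh wash should be clearly smaller than both.

Each wash samples the fungicide that the clay releases during that interval. A has lost essentially all of its load by the third wash, and the following changes of water dilute any remaining traces. Dipping a plug in its seventh wash is therefore much like dipping it in water. B is still releasing an inhibitory concentration, so its plugs carry azoxystrobin onto the fresh agar. This blocks mitochondrial electron transport at complex III, reducing the energy available for growth and delaying the colony's expansion.

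Could the clay itself suppress the fungus and imitate release? For that to explain the difference, B would have to shed something inhibitory that A does not, in an amount effective after a ten-second dip. Sepiolite is a poorly soluble, largely inert magnesium silicate, both formulations contain the same amount, and six earlier washes will have removed most readily soluble impurities. The few particles carried over on a plug are very unlikely to slow growth on rich agar. A's seventh wash also provides a useful comparison, because it has been in contact with clay but contains essentially no fungicide.

The size of B's effect depends on the concentration released, which can be estimated roughly from standards applied by the same dip. Growth need not stop completely, because hyphae can extend away from the treated plug into untreated agar. Diameters should therefore be compared on the same day, before the controls fill their plates.

The expected order is water control ≈ A > B, with the smaller B colonies reflecting continued fungicide delivery at the end of the 144 hours.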